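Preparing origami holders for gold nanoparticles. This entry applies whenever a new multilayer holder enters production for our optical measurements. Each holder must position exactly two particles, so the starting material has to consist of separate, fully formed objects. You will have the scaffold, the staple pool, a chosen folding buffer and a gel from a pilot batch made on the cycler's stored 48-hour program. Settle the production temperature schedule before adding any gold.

1. Do not adopt the stored program by default. Holders may form within a few hours, and keeping them warm afterwards appears to encourage aggregation.
2. Load gold-free folding mixture into the temperature-controlled fluorometer, exciting and detecting at 350 nm. Scattering reports the mass that scaffolds gain from staples, and gold would obscure it.
3. Denature at 67 °C, then record for 30 minutes at every degree on the way down. Faster cooling makes folding seem to occur at lower temperatures.
4. Note which steps give large increases. These define the folding window, which can lie above 60 °C even for an elaborate holder.
5. Assign 10–30 minutes to steps that flatten quickly and about an hour to those that do not, so that folding has time to finish.
6. Save a program of 15 minutes at 67 °C, the assigned holds, and fast cooling to 4 °C. Omitting the slow tail is what limits clumping.
7. Compare with the pilot on agarose and image extracted monomers. Scattering cannot tell monomers from aggregates, and some holders may need longer.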